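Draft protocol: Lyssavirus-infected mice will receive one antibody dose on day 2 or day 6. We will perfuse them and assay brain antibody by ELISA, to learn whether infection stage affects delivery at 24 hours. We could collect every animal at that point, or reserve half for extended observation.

Comments: An early endpoint after a fading treatment can confuse suppression with cure, because residual infection regrows. Even intact mice with clean scans may rebound two to three weeks after dosing, or die beyond two months. Labs' findings conflict, including on the usual benefit of earlier dosing, so check any survival claim over months for each dosing day.

These mice might well relapse too, but that cannot change how much antibody was in the brain at 24 hours. Use them all for that measurement.

1. Dose each group on its assigned day.
2. Perfuse and collect 24 hours later.
3. Compare brain concentrations, and report them as delivery.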